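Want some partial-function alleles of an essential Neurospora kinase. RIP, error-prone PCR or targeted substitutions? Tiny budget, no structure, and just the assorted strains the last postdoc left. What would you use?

I'd use targeted substitutions. Kinases are conserved enough that an alignment and a free AlphaFold model will guide you, and six to eight alleles cost little beyond primers and sequencing.

Start with the gatekeeper residue changed to glycine or alanine. This often reduces activity by itself and may confer sensitivity to 1-NM-PP1. Add any temperature-sensitive changes known in yeast orthologues, an activation-loop phosphosite mutant, and a few buried hydrophobic residues changed to alanine. Avoid the catalytic lysine and aspartates, where changes usually give nulls.

Build the alleles by fusion PCR, with hph downstream of the gene and about 1 kb of homology on each side, and replace the native copy. Select on 200 µg/ml hygromycin and include a marked wild-type control. Primary transformants are usually heterokaryons, so untransformed nuclei shelter weak alleles. Cross to wild type, germinate at 25°C, and compare growth at 25, 34 and 37°C. Sequence the resistant progeny, because the marker can integrate without your mutation. An allele that never emerges from the cross is probably too severe.

First check the postdoc's stocks for a mus-51 or mus-52 deletion, which makes targeting efficient. Verify it by PCR and test its drug resistance, since some already carry hph. If there isn't one, ordering it from the Fungal Genetics Stock Center is the best use of your money.

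RIP is better if you can't get a targeting strain or want an unbiased series cheaply. Integrate a second copy of about 1 kb of the gene ectopically, cross, and screen late-shot spores for slow or temperature-sensitive growth. Put that copy in a known Oak Ridge stock, since Mauriceville (FGSC 2225) is largely RIP-deficient and would probably leave it unmutated even with a proficient partner. Expect many dead nulls and multiple changes per survivor, and keep the tiny, late germlings. Error-prone PCR is worthwhile mainly if the designed alleles fail and you need a conditional one, since it means purifying and screening hundreds of transformants.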